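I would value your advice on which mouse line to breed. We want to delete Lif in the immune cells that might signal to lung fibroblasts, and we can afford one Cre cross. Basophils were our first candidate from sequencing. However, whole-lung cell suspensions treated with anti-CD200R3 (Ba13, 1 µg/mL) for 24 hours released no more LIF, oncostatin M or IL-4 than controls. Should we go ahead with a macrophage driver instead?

Such negative data can come from fully functional basophils in two ways. Most importantly, Ba13 may fail to activate them in a lung digest despite their Cd200r3 expression. In addition, LIF rises only briefly after successful stimulation and is no longer elevated at 24 hours. Your unchanged IL-4 means you have no evidence that the cells were activated, so postpone the cross.

Prepare another digest and put a million unprimed cells in each well. Compare 1 µg/mL MAR-1, an antibody to FcεRIα, with isotype and medium alone. Include Ba13 again to see whether the discrepancy holds for you, as results elsewhere are mixed. Assay all three proteins at 3 hours, which also keeps background lower.

If MAR-1 raises IL-4 and LIF, basophils remain candidates. Confirm by depletion or purification before breeding, because MAR-1 can also engage mast cells and some Fcγ receptors. If IL-4 rises without LIF, you have better grounds for looking elsewhere. If neither rises, troubleshoot the preparation before choosing any driver.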